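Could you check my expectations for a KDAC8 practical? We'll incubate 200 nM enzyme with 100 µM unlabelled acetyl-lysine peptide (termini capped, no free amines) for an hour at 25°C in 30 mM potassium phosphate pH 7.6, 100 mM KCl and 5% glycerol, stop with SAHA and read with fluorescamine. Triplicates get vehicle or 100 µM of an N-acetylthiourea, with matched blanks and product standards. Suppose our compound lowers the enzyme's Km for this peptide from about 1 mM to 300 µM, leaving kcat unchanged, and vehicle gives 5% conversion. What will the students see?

Let's start with where we sit on the saturation curve. The rate is proportional to S/(Km + S), so with 100 µM peptide we have 100/1100 for vehicle and 100/400 with compound. That makes the initial rate 2.75 times higher. Vehicle gives 5 µM product in the hour, so we would predict almost 14 µM with compound, or about 13 µM once we allow for substrate depletion. With only 0.2 µM enzyme, we have plenty of turnovers and negligible depletion of the compound.

Now, we might worry that activation depends on a fluorophore-bearing substrate or a particular buffer. That is a fair concern with KDAC8, because an attached dye can change how a peptide binds. But we have supposed that Km falls for this very peptide, under our conditions. To erase the effect, Km would have to stay near 1 mM, contradicting that premise. It would matter if we were borrowing the numbers from a labelled substrate, but it doesn't alter this prediction.

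Next we ask whether the readout follows the product. Deacetylation exposes one lysine amine, which fluorescamine detects. The capped substrate, phosphate and glycerol contribute no primary amines, and neither SAHA nor the acylthiourea supplies a comparable reactive amine. The enzyme's own lysines do give a background, potentially a few micromolar in amine equivalents, but matched blanks containing enzyme remove it. Standards containing the compound correct for any quenching, so neither effect should hide an 8 µM difference.

So the students should see clear activation, with about 5 µM product in vehicle and about 13 µM with compound, corresponding to 5% and 13% conversion. Blank-corrected fluorescence should be roughly 2.6 to 2.7 times higher, with a smaller ratio in the raw readings. At this single substrate concentration, they can demonstrate activation but cannot tell whether Km or kcat changed.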